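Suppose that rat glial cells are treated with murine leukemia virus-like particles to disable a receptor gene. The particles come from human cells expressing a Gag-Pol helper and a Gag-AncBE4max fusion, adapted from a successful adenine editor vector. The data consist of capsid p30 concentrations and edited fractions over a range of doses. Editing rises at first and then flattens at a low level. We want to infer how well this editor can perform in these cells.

Each edited fraction results from producers loading particles, recipients taking them up, and released enzyme acting on DNA. In a simple model, cells take up U particles carrying L editors each, giving an edited fraction E = 1 − exp(−kUL). Here k combines release, catalysis and repair.

If uptake saturates at Umax, the plateau depends on k × Umax × L. Low loading and a weak enzyme therefore look identical. Capsid measurements cannot separate them, because helper alone makes particles.

We must vary L while preserving k. Since Gag and editor are translated together, native Gag codons can restrict L even when free editor expresses well. A faster editor's large k could hide this. Synonymous recoding can change supply while leaving the protein identical.

Accordingly, optimize only the fusion's Gag for the human producers and prepare both versions together. Measure editor-to-p30 ratios by ELISA as a proxy for L, then compare editing at matched p30 across several sites. Loading may about double, although editing gains in rat cells need checking. If E follows L upward, the original plateau reflected limited supply.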